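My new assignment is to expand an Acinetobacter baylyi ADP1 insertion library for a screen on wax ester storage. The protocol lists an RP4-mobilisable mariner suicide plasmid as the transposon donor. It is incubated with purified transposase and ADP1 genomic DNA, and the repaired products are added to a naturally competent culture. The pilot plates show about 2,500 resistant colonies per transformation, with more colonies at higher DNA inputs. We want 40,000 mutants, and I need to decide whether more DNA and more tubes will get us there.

The RP4 origin makes me pause over scaling up. When live donors deliver this sort of plasmid, it provides no entry exclusion, and a donor excess can kill recipients through repeated mating. I would then want trbK expressed from the transferred DNA. Here, though, the donor is just a DNA molecule in a tube, and ADP1 takes up the products by itself. There are no donor cells and no conjugation, so trbK has nothing to prevent. I can scale up in the normal way.

First, I will prepare several independent transposition reactions with clean, high-molecular-weight genomic DNA. I will purify the products and repair the junction gaps with polymerase and ligase, exactly as in the pilot.

Second, I will test the pilot DNA amount alongside twice and four times that amount, in triplicate. Culture age, cell number and incubation time will stay fixed, and a tube without DNA will reveal any spontaneous resistance.

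Third, I will plate dilutions on selective and plain agar. Transformants per tube equal the selective colony count multiplied by the dilution factor and by the total volume over the plated volume. If the yield levels off, I will read that as saturation and use the smallest DNA amount that reaches it.

Fourth, I will set the number of tubes. At the present yield, 40,000 divided by 2,500 gives sixteen, so twenty allows a margin. A better yield from the titration will reduce that number. I will avoid extending the outgrowth, which mostly adds siblings.

Fifth, I will spread the cultures thinly enough to get separate colonies and check a handful by PCR for the presence of the transposon and absence of the plasmid backbone.

Finally, I will pool the colonies, freeze aliquots in glycerol and sequence the transposon junctions. If there are too few unique sites, I will make fresh transposition reactions and transform more cultures.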